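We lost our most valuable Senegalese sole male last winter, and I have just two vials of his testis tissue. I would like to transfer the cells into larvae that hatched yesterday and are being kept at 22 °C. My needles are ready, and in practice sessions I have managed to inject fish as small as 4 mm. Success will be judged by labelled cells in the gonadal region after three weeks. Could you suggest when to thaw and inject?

Most people would start with those 4 mm larvae, hoping to get ahead of the immune system, but that is likely to forfeit over half the successful transplants. Aim for the first signs of metamorphosis, when roughly a quarter of recipients incorporate cells. Plan on day 10 after hatching, examine larvae daily from day 8, and thaw once they measure about 5.2 mm and are starting to transform. Early eye movement is acceptable, but by full settlement uptake is poor again. Support for the exact day is limited, so rehearse with less precious cells if possible.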